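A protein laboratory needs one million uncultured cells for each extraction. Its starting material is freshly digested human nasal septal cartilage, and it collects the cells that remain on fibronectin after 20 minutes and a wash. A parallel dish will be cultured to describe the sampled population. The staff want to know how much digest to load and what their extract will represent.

Suppose a fraction p of N cells are progenitors, attaching with probability a, while others attach with probability b. Then yield is N[pa + (1 − p)b].

With p near 0.01, progenitors contribute at most 0.01N. Septal yield can be around 0.55N, so other cells dominate. Load 1 million/0.55, about 1.8 million, or 2.9 million to cover 35% attachment.

Accordingly, expect cultured markers and growth resembling unattached and unsorted cells, without better matrix than unsorted. Laboratories differ, and collagen expression and unattached cells' multipotency are disputed, so measure attachment and compare all three populations directly.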